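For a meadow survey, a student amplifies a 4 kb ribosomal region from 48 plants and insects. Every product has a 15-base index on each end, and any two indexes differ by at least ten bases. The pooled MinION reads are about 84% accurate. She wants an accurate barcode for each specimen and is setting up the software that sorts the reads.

Noisy reads can match the wrong index, however carefully the set was spaced.

**How many edits should she allow?** She should allow two per index and require both indexes. Four can mix specimens.

**Won't the consensus outvote strays?** It may not, and error can climb from a few per thousand bases to a few per hundred. That size is uncertain, so she should check against independent references.

**How should she get enough depth?** She should sequence more, aiming for 100 or more reads each, with 30 as the floor, then subsample to see where improvement stops.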